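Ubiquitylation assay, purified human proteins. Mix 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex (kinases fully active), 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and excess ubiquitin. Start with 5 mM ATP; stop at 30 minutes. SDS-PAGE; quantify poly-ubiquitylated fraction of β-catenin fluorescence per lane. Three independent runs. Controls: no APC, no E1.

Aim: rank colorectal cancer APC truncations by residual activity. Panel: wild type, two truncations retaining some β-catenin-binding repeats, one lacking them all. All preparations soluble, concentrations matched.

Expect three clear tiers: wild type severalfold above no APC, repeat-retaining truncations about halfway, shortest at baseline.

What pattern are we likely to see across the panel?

For three tiers to appear, APC-dependent delivery of β-catenin has to limit how much product exists at 30 minutes. A fraction cannot exceed one, so a severalfold wild-type effect also needs the no-APC lane to stay below roughly 30%.

Matched, soluble preparations remove the obvious dosing artefact, and the no-E1 lane identifies the smear as ubiquitylation. ATP and ubiquitin are in excess. None of this tells me that the baseline will be low.

What happens without APC? AXIN1 itself binds β-catenin and both kinases, and βTrCP recognises the resulting phosphodegron directly, so the route is complete. APC helps capture scarce substrate, but at 1 µM β-catenin I expect substantial direct loading of AXIN1.

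Converting all the substrate takes about seven turnovers per AXIN1 complex and ten per ligase. Over 30 minutes, that is only one substrate every three to five minutes. Each needs several phosphates and ubiquitins, but that seems undemanding for fully active kinases and neddylated SCF. I have no measured rates, yet the no-APC reaction could easily approach its plateau.

Wild type could then be much faster and still give almost the same endpoint. A repeat-retaining truncation would look fully active whether it helped or did nothing. The shortest could match no APC as predicted, but with both lanes high. Three runs would only make that compressed result more precise.

Stopping earlier would fix substrate exhaustion, although it might not restore APC dependence if abundant β-catenin bypasses capture. I therefore need to consider concentration along with time.

I expect substantial, similar ubiquitylation across the panel, including no APC, with differences too small to rank reliably. Before running the truncations, I would do a short time course of wild type against no APC, lowering β-catenin and AXIN1 complex until the two clearly separate, and then rank the panel by initial rates under those conditions.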